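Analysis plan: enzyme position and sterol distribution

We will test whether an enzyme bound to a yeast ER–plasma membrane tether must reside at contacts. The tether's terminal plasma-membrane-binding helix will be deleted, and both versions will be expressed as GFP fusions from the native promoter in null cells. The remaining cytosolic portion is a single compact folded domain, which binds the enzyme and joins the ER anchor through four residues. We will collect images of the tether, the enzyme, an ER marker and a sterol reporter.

We will use the simple deletion as the relocation construct. Anchor removal is a concern when it leaves a long disordered linker attached at only one end, as in Ist2, which then mislocalizes and appears to aggregate. Our deletion leaves a folded domain on a four-residue connection, so there is no such linker and no reason to graft the binding region onto another protein.

Reports on anchor deletions vary between laboratories, and the person scoring the images will confirm targeting as part of routine analysis. With sample identities hidden, they will record overlap with the ER marker and the ratio of nuclear-ring to cortical fluorescence. Enzyme recruitment will be assessed against a binding-site mutant.

The primary outcome will be the ratio of plasma membrane to internal sterol reporter signal. We will average cells within each independent transformant and report the difference between deletion and full length with a confidence interval, using empty vector as the loss-of-function reference. If the enzyme follows the truncated protein across the ER, a reporter defect will be read as support for a requirement for contact-site positioning.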